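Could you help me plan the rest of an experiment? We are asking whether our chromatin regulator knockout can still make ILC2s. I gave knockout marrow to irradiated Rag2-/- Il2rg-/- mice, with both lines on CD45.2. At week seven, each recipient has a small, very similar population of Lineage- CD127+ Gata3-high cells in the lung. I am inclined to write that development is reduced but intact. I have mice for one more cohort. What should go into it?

Use that cohort to establish whose cells those are. Rag2-/- Il2rg-/- lungs can contain their own immature cells with that very phenotype, which could disguise a complete block as a reduction. They could also look alike from mouse to mouse. Labs disagree on finding them, and the descriptions come from unirradiated animals, so test your colony under your conditions.

Set up knockout marrow, wild-type marrow and no-marrow groups. Give all three two doses of 200 cGy, four hours apart. Inject two million cells into each recipient the following day, and harvest everyone at six weeks.

Most importantly, add ST2 and CD25, which the residual cells lack. Within Lineage- CD127+ Gata3-high RORγt- events, score only double positives. The no-marrow mice should have virtually none and the wild-type recipients plenty. Compare numbers as well as percentages, and confirm engraftment through B or T cells.

If knockout recipients clearly exceed background, the mutant makes ILC2s. If you see only marker-negative cells, call the result inconclusive and genotype them after sorting. They could be host cells, arrested donor cells or donor cells with altered markers.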